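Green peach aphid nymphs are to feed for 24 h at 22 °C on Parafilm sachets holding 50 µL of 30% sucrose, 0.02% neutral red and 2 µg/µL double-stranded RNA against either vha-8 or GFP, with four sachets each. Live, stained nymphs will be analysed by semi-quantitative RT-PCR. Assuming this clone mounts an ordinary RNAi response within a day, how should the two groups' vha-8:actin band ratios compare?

I first want to know whether the nymphs receive intact RNA. Neutral red is a weak base that can bind nucleic acids, so it could conceivably tie up the dose. But 0.02% is roughly 0.7 mM dye, against roughly 6 mM RNA phosphate, and the binding is reversible. Most of the RNA should remain available. Salivary and gut nucleases will destroy some, but an ordinary RNAi response already implies that enough survives. Selecting stained nymphs also removes non-feeders that would dilute the effect.

Next I wonder whether swallowed vha-8 RNA could be extracted, reverse transcribed and counted as transcript. That could hide a knockdown, but only if the amplicon lies within the fed fragment. Nothing here suggests that it does, and placing at least one primer outside that fragment avoids the problem.

Could selecting live nymphs discard the strongest responders? Losing a V-ATPase subunit can kill, but existing protein should outlast its message, so I expect few deaths from silencing within 24 hours. Any such loss would shrink the difference without reversing it.

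I therefore expect a lower vha-8:actin ratio in nymphs fed vha-8 RNA than in those fed GFP RNA, with similar actin bands. The vha-8 band should be fainter but still present, since feeding usually gives partial knockdown and whole nymphs include poorly reached tissues. As a rough guess, the ratio might fall by a quarter to two thirds, provided the PCR is stopped before it plateaus.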